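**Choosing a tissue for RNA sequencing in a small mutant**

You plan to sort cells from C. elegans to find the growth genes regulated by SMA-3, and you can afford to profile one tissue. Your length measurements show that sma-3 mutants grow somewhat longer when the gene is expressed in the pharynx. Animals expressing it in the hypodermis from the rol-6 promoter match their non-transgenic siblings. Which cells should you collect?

Keep the hypodermis in contention. The collagen promoters rol-6 and dpy-7 can be active there yet give no Smad rescue alone. Before sorting, drive sma-3 with elt-3, expecting partial recovery. Also compare your pharyngeal construct with and without the rol-6 construct, scoring several lines as 100 × (transgenic mean length / sibling mean length − 1). Rescue by elt-3, or extra gain from the combination, supports profiling hypodermal cells. Labs have had mixed results with these promoters, so check their performance against native-promoter rescue in your strain.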